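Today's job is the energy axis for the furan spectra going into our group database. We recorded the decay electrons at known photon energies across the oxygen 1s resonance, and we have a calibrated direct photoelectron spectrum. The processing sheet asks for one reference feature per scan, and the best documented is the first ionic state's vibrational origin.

Being well documented won't help if I cannot identify it. Motion in the core-excited state can bury an origin among vibrationally excited peaks. So I'll superimpose resonant and direct versions of each isolated one-hole band, at equal resolution, and pick whichever envelope changes least across all the scans, however blunt it looks. Its prominent peak gets the binding energy of that same peak in the direct spectrum, BE_ref. Then I'll shift each scan until the peak sits at hν − BE_ref. The origin qualifies only if it stays unmistakable.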